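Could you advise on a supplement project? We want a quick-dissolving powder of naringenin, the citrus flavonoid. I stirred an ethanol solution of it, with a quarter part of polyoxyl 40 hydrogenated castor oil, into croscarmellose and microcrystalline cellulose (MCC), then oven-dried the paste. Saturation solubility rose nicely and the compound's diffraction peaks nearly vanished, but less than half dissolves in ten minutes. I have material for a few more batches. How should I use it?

Most people would raise the surfactant first, but that may leave the rate unchanged. Even a soluble, largely amorphous compound can release slowly after drying with MCC. Where that is the trouble, postponing the MCC can bring roughly a twofold early gain, so spend your material on the order of addition.

1. Keep your surfactant ratio, use minimal ethanol, and knead the solution into just croscarmellose, about 2.5 parts per part of naringenin.
2. After a day at 40 °C, sieve out the 0.3–0.85 mm granules.
3. Blend these with dry MCC to a Carr's index no higher than about 20%. The index is 100 × (tapped density − bulk density) / tapped density.
4. Remake that exact composition your original way, with the same sieve cut, and prepare a plain dry blend too.
5. Compare all three at ten minutes in replicate before revisiting the surfactant.

Let those curves decide. I know of no evidence for this recipe with naringenin, and reports are inconsistent: some compounds release faster when dried onto MCC.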